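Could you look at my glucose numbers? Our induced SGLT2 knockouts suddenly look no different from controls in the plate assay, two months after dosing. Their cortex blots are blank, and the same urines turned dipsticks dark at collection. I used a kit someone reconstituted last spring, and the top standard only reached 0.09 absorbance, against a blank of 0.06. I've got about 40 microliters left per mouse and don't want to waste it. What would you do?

Your assay has almost certainly failed, most likely because the reconstituted enzyme or color reagent has gone off. A top standard only 0.03 above blank means that plate can't tell you anything, while the blank blots and dark dipsticks both say the knockout is working. Keep the urine frozen and get a fresh kit.

Run standards alone before using any more sample. You want a linear curve with the top standard well above blank, typically around 0.5 to 1.5 depending on the kit. The other possibilities are a degraded or misdiluted standard and a wrong reader setting, so check the wavelength against the protocol and try freshly made glucose with the old reagent. If that develops strong color, the standard was at fault, and if it stays pale, it's the reagent. Let glucose made from powder stand for a few hours or overnight, since glucose oxidase only uses the beta form.

Forty microliters is plenty. SGLT2 knockout urine can contain hundreds of millimolar glucose, far above the range of most kits. Once the curve works, thaw and mix one knockout and one control sample, put 2 µL of each into 18 µL of assay buffer, and dilute serially to 1:100, 1:1,000 and 1:10,000. Controls will probably need the lower dilutions and knockouts the higher ones. Then run everything in duplicate at the dilutions that land mid-curve, and aliquot the remainder while it's thawed. Normalize to creatinine, or to urine volume for timed collections, because the knockouts make more urine.

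If the standards work but the knockouts still read low, spike a diluted sample with known glucose. Poor recovery points to interference, which further dilution or a hexokinase assay should solve. If recovery is good, put a few microliters of stored urine on a dipstick. A pad that now stays pale suggests bacteria consumed the glucose, and you would need fresh spot urines, frozen promptly.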